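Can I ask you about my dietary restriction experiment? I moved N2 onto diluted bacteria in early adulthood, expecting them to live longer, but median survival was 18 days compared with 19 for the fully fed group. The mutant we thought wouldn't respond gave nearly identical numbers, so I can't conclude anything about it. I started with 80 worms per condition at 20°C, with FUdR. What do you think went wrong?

My best bet is that the worms weren't restricted enough. With 80 animals, 18 versus 19 days is within ordinary variation, and you're right that the mutant is uninterpretable until N2 responds. I'd consider these causes, in order:

- Live bacteria may have regrown, erasing the dilution. Compare lawns after two days. If they look alike, use peptone-free plates with carbenicillin and a sensitive bacterial strain, transferring every other day.
- The dilution may have missed the optimum, since too much and too little food can give similar lifespans. Restricted worms should be slimmer and paler but active, whereas starving ones often leave the agar.
- Restriction may have started too early. Some plate protocols begin around day 4 of adulthood, after most reproduction.

Next, run N2 alone on washed, growth-arrested bacteria in tenfold steps from 10¹¹ to 10⁷ cells per ml, spotting equal volumes. Start at day 4 with about 100 worms each, keep FUdR constant and censor animals that dry on the walls.

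Include a group with no food, since bacterial deprivation usually extends lifespan robustly. If only that works, you can use it, though its genetic requirements may differ from dilution's. If it also fails, thaw fresh N2 and check the incubator temperature. Bring the mutant back once you've seen roughly 20% extension twice.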